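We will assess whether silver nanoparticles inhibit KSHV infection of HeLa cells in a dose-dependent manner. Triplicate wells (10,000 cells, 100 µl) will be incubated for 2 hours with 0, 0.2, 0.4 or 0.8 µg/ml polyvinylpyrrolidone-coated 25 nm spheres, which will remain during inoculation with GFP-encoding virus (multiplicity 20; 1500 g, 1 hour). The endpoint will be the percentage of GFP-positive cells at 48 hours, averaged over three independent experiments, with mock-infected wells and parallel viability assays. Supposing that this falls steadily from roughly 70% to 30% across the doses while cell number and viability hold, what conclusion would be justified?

What I am counting is cells whose green fluorescence exceeds a threshold, which requires viral entry, genome delivery and reporter expression. If silver had no antiviral effect, I would expect about 70% at every dose, unless it somehow hid the signal.

Could the particles dim GFP? Silver can quench fluorophores, but only within roughly ten or twenty nanometres, and internalised particles sit mostly in endosomes while GFP fills the cytosol and nucleus. Absorption acts further away, but I estimate that 0.8 µg/ml gives an absorbance of only a few hundredths through the well at its peak near 400 nm, and much less at GFP wavelengths. Pushing over half the positive cells below threshold would probably need severalfold dimming, so neither mechanism comes close. Scattering or autofluorescence is also unlikely to hide that many cells.

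Could stressed cells simply make less GFP? The spin may deposit particles on the monolayer, making local exposure higher than the nominal dose suggests. Still, shutting down protein synthesis enough to erase that much signal over 48 hours should slow HeLa growth, and cell number and viability hold. That also argues against selective loss of infected cells. Selective suppression of the reporter promoter is conceivable, but I see nothing pointing to it.

I would therefore conclude that these nanoparticles inhibit KSHV infection of HeLa cells dose-dependently, as measured by the reporter, without detectable cytotoxicity. The fall from 70% to 30% is about a 57% reduction in infected cells at 0.8 µg/ml under these spin-inoculation conditions. Because silver is present both before and during inoculation, the result does not say whether it acts on virions, entry or an early intracellular step, or whether particles or released ions are responsible.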